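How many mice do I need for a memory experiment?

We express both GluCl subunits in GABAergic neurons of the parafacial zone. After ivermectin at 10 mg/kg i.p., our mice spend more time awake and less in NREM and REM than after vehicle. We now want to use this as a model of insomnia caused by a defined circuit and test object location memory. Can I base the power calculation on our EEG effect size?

Best answer: You don't yet have a circuit effect to build on. Ivermectin at 10 mg/kg i.p. can increase waking and reduce NREM and REM in mice with no functional channel. Your vehicle comparison combines that action with any silencing, so it supports no conclusion about these neurons. A memory deficit would be equally ambiguous.

Establish the model first.

1. Give control mice the same surgery with only the β subunit, which cannot form a working channel.
2. Record their EEG/EMG for 24 hours at baseline and at least 48 hours after each candidate dose, beginning with 5 mg/kg. Reject doses that shift any state, and require confidence intervals that exclude changes as large as the one you seek.
3. Verify silencing in two-subunit mice on day two, by electrophysiology or c-Fos with a GABAergic marker. The window appears narrow: 5 mg/kg can work without detectably disturbing controls, while 2.5 mg/kg may leave sleep unchanged even with both subunits.
4. Give both groups vehicle and later ivermectin at the same circadian time. Record for four days, scoring each light and dark phase separately.
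5. Subtract the controls' ivermectin-minus-vehicle change from that of the two-subunit mice, and test the group × treatment interaction.
6. Include ivermectin-treated controls in the memory task and any sleep deprivation, because sparing ordinary sleep doesn't guarantee sparing responses to a challenge.

The evidence for those doses is thin and involves propylene glycol as the vehicle, so steps 2 and 3 must settle the matter for your preparation. There is no correction factor for your existing data.

If sleep loss remains after step 5, calculate your sample size for the memory interaction, using the task's variability and the smallest deficit you care about. An EEG effect size cannot supply either number.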